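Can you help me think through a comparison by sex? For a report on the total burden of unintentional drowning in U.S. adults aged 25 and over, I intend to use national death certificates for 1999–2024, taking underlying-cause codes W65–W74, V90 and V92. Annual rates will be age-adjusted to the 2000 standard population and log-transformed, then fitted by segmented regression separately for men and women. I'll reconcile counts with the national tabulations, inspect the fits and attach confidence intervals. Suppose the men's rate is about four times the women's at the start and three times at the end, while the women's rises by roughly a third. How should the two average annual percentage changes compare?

The women's average annual percentage change should be about +1.2%, and the men's should be close to zero, a gap of a little over one percentage point a year.

Set the women's starting rate at 1, so that the men's is 4. The women's rate ends at about 1.33, and three times that is again 4. Over the 25 yearly intervals, a rise of a third compounds to roughly 1.2% a year, while the men finish where they began. Segmented regression should give much the same figures, because its average reflects the change between the fitted endpoints. A men's average near zero can still contain a fall followed by a rise, so show the segment slopes too.

Codes V90 and V92 bring in boating-related drownings, which occur mostly in men and could follow their own trend. That would matter if you were drawing conclusions about non-boating drowning alone. Your subject is the total burden, so those deaths belong in the count, and any change in them is part of the trend you want to measure. With the same codes used for both sexes throughout, you can keep your definition.

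Report both averages with their confidence intervals, along with an interval for the difference. The sex ratio has narrowed because women's mortality rose while men's showed little net change, and men still drown at about three times the women's rate.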